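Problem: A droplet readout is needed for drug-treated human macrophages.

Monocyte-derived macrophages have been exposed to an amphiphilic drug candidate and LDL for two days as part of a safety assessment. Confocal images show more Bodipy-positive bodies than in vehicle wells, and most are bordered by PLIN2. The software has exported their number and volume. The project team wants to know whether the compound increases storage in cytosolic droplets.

Such images can arise when cells build droplets, but possibly also when an amphiphile stalls lysosomal processing. In mouse macrophages given cholesteryl hemisuccinate-enriched LDL, PLIN2 (ADRP) can form persuasive rings around lipid that other evidence locates in endolysosomes. Counting PLIN2 borders could thus assign most of the lipid to the wrong compartment.

To resolve this, test the bordered bodies themselves.

1. Repeat the treatment with serum present, monitor viability, and include acetylated LDL wells to supply true droplets.
2. Label LAMP-2, PLIN2 and neutral lipid in the same cells.
3. Trace intensity across each body in a single confocal plane. Treat LAMP-2 peaks on both sides of the lipid as an endolysosome, choosing a threshold that control droplets do not reach.
4. Accept only PLIN2-positive bodies without LAMP-2 rings as droplets. Divide their volume by total Bodipy volume per cell, and keep double-positive and unresolved bodies separate.

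The evidence rests on one cell line and one hemiester, and reports elsewhere are mixed. Check your compound directly, ideally adding electron microscopy. Until then, report "ADRP-decorated neutral lipid structures."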